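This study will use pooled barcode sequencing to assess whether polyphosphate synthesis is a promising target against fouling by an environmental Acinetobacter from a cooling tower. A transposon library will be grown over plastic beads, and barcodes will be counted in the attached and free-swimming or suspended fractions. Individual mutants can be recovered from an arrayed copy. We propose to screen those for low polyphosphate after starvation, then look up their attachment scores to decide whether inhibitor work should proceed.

Selection of mutants. We will analyze attachment for every paralog regardless of polyphosphate level, because the proposed filter could remove the very mutant we need. In passaged A. baumannii AB5075, ppk1A disruption reduces biofilm and motility without a clear drop in starvation-induced polyphosphate. Disruption of ppk1B lowers that polyphosphate and spares both behaviors. Results are not consistent between laboratories, and their reach to other isolates is unsettled, so we will check ours directly.

Coverage. Before examining counts, we will find paralogs by protein similarity and list other enzymes that make polyphosphate. A gene without usable insertions will count as untested, and we will construct its mutant.

Measurements. Each barcode's score will be the log2 ratio of its relative abundance on beads to that in suspension. Since neighbors in a pool can mask a defect, each paralog's mutant will also be assayed alone for attachment and growth, with blanks and a parent matched for phase variant and passage history. Polyphosphate will be measured under bead conditions and after phosphate starvation. Both fresh and passaged cultures will be tested, and any disagreement will confine conclusions to matching cultures.

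Inhibitor comparison. The parent and each mutant will receive gallein or DMSO, starting at the 100 micromolar dose that leaves AB5075 growth unaffected, with growth checked here. An absence of further reduction in a mutant will count only as support, since gallein also inhibits PPK2 and attachment may already be at the assay's floor.

Attribution. Reduced attachment with normal growth will make a paralog a candidate. In AB5075, control by PPK1A is the likely explanation, although effects on adjacent genes or changes selected during passage remain possible. We will therefore attempt complementation, or an independent in-frame deletion, before naming any target.

Decision. If all single mutants attach normally, we will test a combined mutant. The family will advance if any knockout reduces attachment, and will be rejected for this endpoint only if attachment survives the loss of every copy.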